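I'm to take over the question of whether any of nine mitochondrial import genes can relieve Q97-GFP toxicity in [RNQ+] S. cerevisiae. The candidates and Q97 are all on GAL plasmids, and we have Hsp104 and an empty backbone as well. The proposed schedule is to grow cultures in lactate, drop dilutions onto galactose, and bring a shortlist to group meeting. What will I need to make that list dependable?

The schedule needs one more night, spent in liquid galactose. If both genes first switch on when the cells reach the agar, I can expect just scattered colonies even from Hsp104, and I could easily throw away good candidates. Overnight preinduction gives suppressors uniform spots without rescuing inactive genes.

1. I'll make every transformant fresh from a single [RNQ+] stock, including both controls. Cells lacking Rnq1 aggregates resist Q97 better, so I don't want strains with different histories.
2. I'll grow them at 30°C in selective minimal medium containing 0.67% yeast nitrogen base and 2% lactate.
3. I'll move part of each culture into 2% galactose overnight and leave the remainder in lactate. I won't passage for days, as soluble Rnq1 increases in galactose even in wild type.
4. I'll equalize densities and spot tenfold dilutions on galactose, with glucose plates to show loading.
5. I'll call hits where preinduced spots beat the preinduced vector. On direct plates, I'll count isolated colonies against the vector too. They turn up only with particular genes, so writing them off as escapers would cost me hits.
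6. I'll retransform each hit and verify that it still expresses Q97.

I can first run both routes with the controls and one candidate. Uniform rescue only after preinduction, with the vector still inhibited, settles it in favor of the extra night. Uniform direct rescue would let me skip it. Vector growth would send me to Q97 expression and Rnq1 state, and Hsp104 failing both ways would send me to its expression and the induction time.

An even spot won't tell me what share of the starting cells was protected, so the shortlist will simply report rescue after preinduction. If there's no time for the pilot, all eleven strains get the night in galactose.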